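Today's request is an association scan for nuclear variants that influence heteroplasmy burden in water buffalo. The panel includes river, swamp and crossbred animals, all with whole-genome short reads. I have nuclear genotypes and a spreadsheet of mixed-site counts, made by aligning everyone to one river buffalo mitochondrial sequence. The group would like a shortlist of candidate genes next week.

First I must rebuild the phenotype by remapping each buffalo to a reference from its own maternal lineage. Animals with swamp mitochondria probably have inflated counts in that spreadsheet, even if it used deep coverage, strict mapping quality and a 15% cutoff. Nuclear alleles that track swamp ancestry could then become false hits.

Breed labels will not do for crossbreds, so I will assign lineages from a mitochondrial coding-region tree, retaining the noisy animals. After choosing a sound, complete sequence near each lineage's root, I will map the full panel to each under identical conditions. Paired rank tests of mixed and missing counts will tell me whether both lineages suffer on the opposite reference. I need that check, since this bias has not been widely tested.

The matched counts become my trait. I will derive outlier limits from them, at the third quartile plus 1.5 times the interquartile range, by lineage if distributions disagree, and scan before and after exclusion. Even then, a hit might mark a nuclear mitochondrial insertion.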